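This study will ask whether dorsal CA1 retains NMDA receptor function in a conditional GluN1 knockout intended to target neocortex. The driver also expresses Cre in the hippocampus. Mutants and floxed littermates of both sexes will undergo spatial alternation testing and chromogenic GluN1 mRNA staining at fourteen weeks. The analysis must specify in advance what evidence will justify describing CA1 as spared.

The primary outcome will be the fraction of pyramidal neurons without detectable spontaneous NMDA currents. Staining and behavior will be secondary, because both appear near normal in adult CA1 of one line where that fraction is about half. Cell scoring is adopted as a recommendation that has not been tested against another single-cell measure of deletion.

Several fourteen-week-old mice per genotype will be recorded blind at −77 mV in magnesium-free solution (15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845, 100 µM ZD7288). Cells with clear events will receive 20 µM NBQX. Complete silencing will count as negative, and persistent slow events abolished by 50 µM D-AP5 as positive.

Claims of receptor loss will additionally require evoked AMPA responses without the NMDA response found in controls, tested with and without NBQX before D-AP5. Frequent negative controls will trigger evoked scoring instead.

Confidence intervals will account for clustering by mouse. If nearly all cells are positive, we will report the negative fraction's upper limit. If controls are positive and many mutant cells negative, we will report that fraction and reject the description "spared."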